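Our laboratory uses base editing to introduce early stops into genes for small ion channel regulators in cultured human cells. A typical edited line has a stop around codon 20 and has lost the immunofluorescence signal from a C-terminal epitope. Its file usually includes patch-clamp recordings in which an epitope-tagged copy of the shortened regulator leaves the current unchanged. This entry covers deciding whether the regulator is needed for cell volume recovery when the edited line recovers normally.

1. List the upstream peptide and any products of downstream in-frame starts. Lost staining cannot exclude a peptide that ends before the epitope.
2. Make a null that produces none of these, such as a coding deletion sparing overlapping genes. Removing just the first start may leave a shorter protein.
3. In null cells, record currents with untagged wild type, the exact untagged stop allele, a no-peptide construct and empty vector. This step matters most, because even a small epitope can disable a fully active peptide. Match transcripts closely to limit RNA effects.
4. Calculate (null − mutant)/(null − wild type) from current densities, which correct for cell size. Values near zero support loss, and values near or above one indicate retention.
5. Accept fusion recordings only if they match untagged recordings, since another tag may also interfere. Evidence for such interference is sparse, so check each fragment.
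6. Measure volume recovery in the null, leaving the requirement unresolved until then. Normal recovery shows dispensability under those conditions. If only the null fails, test whether the untagged fragment rescues it.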